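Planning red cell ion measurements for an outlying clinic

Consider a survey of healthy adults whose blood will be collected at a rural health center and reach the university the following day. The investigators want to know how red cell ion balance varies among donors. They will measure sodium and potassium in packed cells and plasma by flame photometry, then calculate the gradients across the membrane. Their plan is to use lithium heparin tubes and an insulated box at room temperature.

The plan is appropriate, because transport conditions should follow the quantity being measured.

Room-temperature heparin is a poor default for imaging resting red cell calcium with Fluo-4, as that signal increases within three days. Such work calls for citrate-phosphate-dextrose-adenine at 4°C and measurement within 72 hours. Experience varies among laboratories, so it also needs a same-session check against the donors' fresh blood.

This survey measures only sodium and potassium, with no dye involved. Their gradients are maintained by the sodium-potassium pump, which slows sharply in the cold while passive leaks continue. Chilled cells therefore lose potassium and gain sodium, making room temperature the better choice.

1. Collect into lithium heparin, filling each tube and mixing gently. Anticoagulants supplied as sodium or potassium salts add the very ions being measured. Make sure the photometer does not use lithium as its internal standard.
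2. Separate plasma from a second tube at the health center immediately. Plasma potassium drifts in whole blood even at room temperature, and this portion supplies the starting value needed to correct it.
3. Send both without ice, protected from heat and frost. Record the times and keep delays similar among donors.
4. On arrival, centrifuge the whole blood and examine its plasma for hemolysis, which releases potassium. Apply a rejection limit chosen in advance.
5. Remove the buffy coat and wash the cells quickly in an isotonic solution free of sodium and potassium. Trapped plasma would otherwise inflate cell sodium.
6. Lyse a known volume of cells, then read lysate and plasma against suitable standards.
7. Express the cell values per liter of cell water, determined by drying a weighed portion. Calculate the gradients using the plasma separated at collection, and report the transit time with them.

With the plasma potassium correction in place, the investigators should ship in heparin at room temperature as proposed.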